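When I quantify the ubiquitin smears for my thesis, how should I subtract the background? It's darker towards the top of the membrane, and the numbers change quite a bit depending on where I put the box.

Use a background that follows the gradient. In Fiji, draw identical tall boxes over each lane and an empty lane, covering the same molecular weight range, and subtract the empty lane's integrated intensity. If the background also varies sideways, use strips beside each lane, averaging both sides and scaling for area. Avoid rolling-ball subtraction, which removes real smear.

Fix the range beforehand, for example from just above the unmodified protein to the top of the resolving gel. Use unsaturated raw images, and normalise to total protein for lysates or recovered substrate for pulldowns.

Then repeat with a second reasonable background position. If the differences between samples hold, you're fine, and can state the rule in your methods. If they don't, rerun with a blank lane, fresh blocking solution and longer washes.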